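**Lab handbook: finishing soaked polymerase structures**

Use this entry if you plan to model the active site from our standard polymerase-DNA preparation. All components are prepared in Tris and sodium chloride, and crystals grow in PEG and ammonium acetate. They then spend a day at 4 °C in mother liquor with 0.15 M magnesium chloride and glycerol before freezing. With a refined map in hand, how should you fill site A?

We normally choose among magnesium, sodium and vacancy. That can overlook calcium retained in calcium-grown crystals, but these crystals never encounter calcium, so proceed normally.

1. Inspect an omit map at A, because soaking does not guarantee binding. Leave the site empty if there is no peak.
2. Refine any ion with loose restraints, because magnesium and sodium scatter alike and differ mainly in geometry.
3. Check B-factors and residual density to catch a poor fit. If both are satisfactory, assign magnesium for oxygen distances near 2.1 Å and sodium for those near 2.4 Å.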